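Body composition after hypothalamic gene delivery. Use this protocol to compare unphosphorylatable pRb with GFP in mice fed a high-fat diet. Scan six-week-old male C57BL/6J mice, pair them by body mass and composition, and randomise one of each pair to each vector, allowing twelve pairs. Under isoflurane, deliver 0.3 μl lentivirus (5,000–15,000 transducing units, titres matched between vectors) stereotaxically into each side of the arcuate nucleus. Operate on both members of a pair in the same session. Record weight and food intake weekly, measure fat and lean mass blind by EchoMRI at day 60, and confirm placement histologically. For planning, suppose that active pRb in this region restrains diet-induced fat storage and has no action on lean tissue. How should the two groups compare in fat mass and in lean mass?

At day 60, the pRb mice should have less fat than their GFP partners and about the same lean mass, so their lower body weight should mainly reflect fat. Unphosphorylatable pRb escapes inactivation by cyclin-dependent kinases, and integrated lentivirus should sustain its expression throughout the study. Surgery and viral inflammation could themselves affect feeding, but both groups receive the same volume and titre in the same session, so these effects should not favour either vector. Compare paired differences in grams, because losing fat raises percentage lean mass even when lean tissue is unchanged. The intake records will help show whether eating less contributes to the difference.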